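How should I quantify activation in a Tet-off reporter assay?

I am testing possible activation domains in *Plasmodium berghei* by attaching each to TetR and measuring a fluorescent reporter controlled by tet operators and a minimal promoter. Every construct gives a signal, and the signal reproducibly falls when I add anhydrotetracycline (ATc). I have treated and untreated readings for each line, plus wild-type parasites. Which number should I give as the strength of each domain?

In *P. berghei*, TetR with nothing attached can switch on a tet-operator reporter, and ATc shuts that expression down too. Your constructs could therefore all respond just as you describe even if none of the domains did anything. Repeats cannot distinguish these possibilities.

The number you want requires one more line, expressing only TetR. Keep the integration site, promoters and reporter identical, use single copies throughout, and verify similar TetR protein levels. Measure the lines side by side at one stage.

Take the means without ATc, subtract wild-type autofluorescence from each, and divide each fusion's value by the TetR-only value. A ratio near one means that the domain adds nothing detectable. If the divisor is almost zero, give the difference between the two lines. Claim activation only for a significant excess across independent experiments, and list ATc repression separately.

Evidence for this baseline comes from a single reporter design, so yours may be smaller. Until you have measured it, describe your lines as ATc-repressible and leave the domains' contributions undetermined.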